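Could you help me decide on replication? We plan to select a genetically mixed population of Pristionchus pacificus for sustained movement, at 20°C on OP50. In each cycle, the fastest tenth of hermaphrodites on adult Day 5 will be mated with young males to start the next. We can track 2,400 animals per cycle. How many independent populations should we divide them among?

I can't choose that number until we know how many selected animals actually become mothers. When breeding is postponed until late adulthood, the contributing parents can be a small subset of those chosen, and chance starts to outweigh selection. Six populations would give you forty selected worms each, but perhaps only a handful with offspring. The replicates could then drift apart, and you might decide that movement responds poorly to selection.

So measure the yield, and see whether it can be raised. There is a lead from C. elegans: at 23°C, 25 µM FUdR between 48 and 72 hours after egg preparation can increase the progeny of hermaphrodites mated on Day 4. The evidence is modest and the cause unknown. With your different species, temperature and mating age, it is only a possibility to check.

Try that concentration for about a day from late J4, going by stage, then return the worms to seeded, drug-free plates. At your selection age, compare treated and untreated groups, each with and without young males, for viable offspring and the share that breed. Use pulse plus mating if it wins, and set up only as many populations as will each retain a few dozen productive mothers.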